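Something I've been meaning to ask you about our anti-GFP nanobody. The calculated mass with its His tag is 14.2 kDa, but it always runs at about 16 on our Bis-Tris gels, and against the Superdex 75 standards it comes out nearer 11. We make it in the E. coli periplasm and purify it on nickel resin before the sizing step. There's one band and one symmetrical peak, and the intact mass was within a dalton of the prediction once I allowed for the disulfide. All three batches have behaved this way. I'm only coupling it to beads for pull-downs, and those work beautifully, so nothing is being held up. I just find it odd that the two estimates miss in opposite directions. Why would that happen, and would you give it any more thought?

I wouldn't give it more thought. Your intact mass confirms the protein, and the other two methods only compare its behaviour with standards, so they can easily miss in opposite directions.

- On a gel, mobility depends on SDS binding and charge as well as length. Small His-tagged proteins often run a kilodalton or two high, and prestained markers are themselves approximate.
- On Superdex, elution depends on shape and any interaction with the resin. Nanobodies are compact and can stick weakly, probably through exposed aromatic residues, so they often elute late and look small.

One band, one symmetrical peak and three matching batches with working pull-downs are all the reassurance you need. Note both apparent sizes in the protocol for the next person, and use 14.2 kDa for your coupling calculations.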